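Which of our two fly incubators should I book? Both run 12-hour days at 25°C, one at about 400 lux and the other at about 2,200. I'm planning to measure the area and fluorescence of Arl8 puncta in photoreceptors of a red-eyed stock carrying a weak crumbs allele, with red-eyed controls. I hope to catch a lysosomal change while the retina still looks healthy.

Book a little space in each before committing. Days of 2,100–2,500 lux with dark nights are known to work in white-eyed flies with one mild crumbs allele. Eye pigment changes how much light reaches the photoreceptors, so that recipe may not transfer. Missing the phenotype at 400 lux is a risk for your stock, but 2,200 lux isn't guaranteed to be either sufficient or harmless.

Split each genotype between the incubators for five days on standard cornmeal food. Take lux readings beside the vials and make sure the nights are fully dark. Collect retinas around six hours into the day, label Arl8 and actin, and score coded samples, counting each fly once.

Should neither incubator give a difference, check that the food supplies carotenoids and that control Arl8 lines up near the rhabdomere bases. Then try ten days or a second marker. Avoid compensating with round-the-clock bright light, which makes white-eyed controls form clusters too.

If rhabdomeres deteriorate, cut the duration or brightness. Otherwise, book whichever incubator distinguishes the genotypes, taking the dimmer one if both do.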